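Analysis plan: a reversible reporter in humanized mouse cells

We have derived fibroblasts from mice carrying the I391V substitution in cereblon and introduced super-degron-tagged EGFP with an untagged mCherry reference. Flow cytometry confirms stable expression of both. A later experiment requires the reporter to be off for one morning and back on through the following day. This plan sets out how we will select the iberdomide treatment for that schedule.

Selection will rest on recovery as well as depletion. Picking the deepest knockdown would favor doses that wash out badly. In wild-type mouse cells, 0.1–1 μM gives a rise at 3 h after washout that fades by 6 h despite a second wash. About 10 nM depletes nearly as fast and permits a lasting return to roughly 70%.

Humanized cells can be 10–100 times more sensitive, so we cannot assume that 10 nM is low enough.

1. We will treat for 6 h with 0.1, 0.3, 1, 3 and 10 nM.
2. Every dose will go through a rinse into drug-free medium, alongside washed vehicle wells and wells left in drug.
3. We will sample before dosing and at 0, 3, 6 and 24 h after washout.
4. Using geometric means from mCherry-positive cells, we will compute (EGFP − background)/mCherry and divide by the vehicle result.

We will adopt the lowest adequately depleting dose whose 6 and 24 h values stay near or above its 3 h value. Any relapse will prompt further dilution before extra rinsing.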